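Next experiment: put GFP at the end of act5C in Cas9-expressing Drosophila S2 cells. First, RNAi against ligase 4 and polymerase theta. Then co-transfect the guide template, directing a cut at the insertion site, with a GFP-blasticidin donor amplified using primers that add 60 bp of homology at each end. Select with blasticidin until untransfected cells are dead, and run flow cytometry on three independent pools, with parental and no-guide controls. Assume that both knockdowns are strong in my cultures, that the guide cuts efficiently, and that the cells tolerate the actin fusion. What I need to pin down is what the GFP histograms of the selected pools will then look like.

All three selected pools should show a bright GFP-positive population, probably the majority of cells, well separated from parental autofluorescence, with a smaller negative peak. The no-guide cultures should leave few survivors, mostly dark.

Could 60 bp arms be too short to give enough correct insertions? They would be limiting without a targeted break, but S2 cells use homology of this length well when Cas9 cuts at the insertion site. Depleting ligase 4 and polymerase theta also suppresses the two main end-joining routes, which compete with homologous repair and promote random donor integration. Even a rough initial yield of 1% would give 10,000 tagged cells per million, and selection will enrich them, so longer arms are unnecessary.

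Because act5C is strongly expressed, an in-frame fusion should be easy to resolve. The positive peak may be broad, since cells differ in size and in how many act5C copies are tagged. The remaining dark cells will mostly have gained resistance without a functional fusion. Set the gate on parental cells and record each pool's positive fraction and median intensity.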